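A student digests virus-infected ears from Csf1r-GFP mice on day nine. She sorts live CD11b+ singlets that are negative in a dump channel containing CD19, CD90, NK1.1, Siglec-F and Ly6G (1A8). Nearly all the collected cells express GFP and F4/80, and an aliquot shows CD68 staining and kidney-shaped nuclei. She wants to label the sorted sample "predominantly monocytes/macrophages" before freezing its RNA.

**When can these features give the wrong identity?**

They can mislead when a skin sample contains Ly6G+ cells, which may accumulate late, look mononuclear and express all three markers despite probably not descending from monocytes.

**Could such cells explain her sample?**

No. Her dump channel included the Ly6G-specific antibody 1A8, so they were excluded before collection.

**What should she write on the tube?**

She should write "predominantly monocytes/macrophages," as planned. The markers and nuclear shape support their usual interpretation in this sorted fraction, and she can go ahead and freeze the RNA.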